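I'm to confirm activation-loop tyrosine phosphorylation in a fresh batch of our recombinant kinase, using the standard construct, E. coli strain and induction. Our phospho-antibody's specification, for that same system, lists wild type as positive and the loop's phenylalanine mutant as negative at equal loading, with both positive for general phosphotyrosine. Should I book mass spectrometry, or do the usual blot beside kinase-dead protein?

I'd be naming one site from a control that empties them all, which fails if the probe also sees phosphate elsewhere. That is the trouble with anti-phospho-HIPK2 (Tyr361) on DYRK1A, where Y321F still reacts, probably through other autophosphorylated tyrosines.

For that to happen here, our antibody would have to recognise the loop mutant. It doesn't, although that mutant carries other phosphotyrosines and so isn't simply dead. The validation covers my exact protein and expression conditions, so mapping would add nothing I need. I'll do the usual blot, normalise to total kinase, and report a band above kinase-dead background as activation-loop phosphorylation.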